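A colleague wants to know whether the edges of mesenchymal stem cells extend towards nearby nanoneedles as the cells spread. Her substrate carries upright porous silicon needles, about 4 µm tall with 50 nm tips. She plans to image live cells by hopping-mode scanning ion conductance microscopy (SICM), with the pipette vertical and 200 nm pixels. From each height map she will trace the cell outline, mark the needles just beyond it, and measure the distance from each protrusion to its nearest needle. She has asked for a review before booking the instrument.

The needles this analysis needs most are the ones it will lose. In vertical hopping scans at 200 nm per pixel, bare, upright porous silicon needles of this shape vanish instead of appearing as widened peaks. Some cell-covered needles do show, as do needles that look bent or broken. Her maps could therefore suggest that needles stand only under cells and that protrusions reach into empty space.

I recommend these changes.

1. Set both the pipette and its hopping axis to about 33° above the substrate. This is the essential change, because it brings the bare needles into view. The angle fits under a water-immersion objective, although another might detect them better. Expect noisier images.

2. Make the hops longer than H/sin θ, where H is feature height and θ is the angle above the substrate. That gives a planning minimum of 7.3 µm for these needles. Recalculate if a cell in the field stands taller.

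3. Allow for a shadow of roughly H/tan θ, or 6 µm, behind each needle. Only faces turned towards the pipette are imaged, so mark any shadowed stretch of cell edge as unobserved.

4. Apply slope correction and then rotation before tracing anything, since needles resemble steps in the raw data. The resulting dimensions have not been validated, so compare a few with electron micrographs.

If she must work vertically, she should first scan a spare cell-free patch of known height with her intended settings, ideally pixels no larger than 25 nm and the smallest stable current drop as the setpoint. She should then compare it with untouched neighbours by tilted scanning or electron microscopy. Only full-height, undamaged needles justify going ahead, and then with exactly those settings.

The first session should be booked for tilted imaging, with all distances taken from the processed maps.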